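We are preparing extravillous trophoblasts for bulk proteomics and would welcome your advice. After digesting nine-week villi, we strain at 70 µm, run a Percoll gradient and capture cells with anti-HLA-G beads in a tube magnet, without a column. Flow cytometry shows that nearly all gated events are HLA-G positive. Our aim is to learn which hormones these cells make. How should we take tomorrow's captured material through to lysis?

Plan a size separation first. Syncytiotrophoblast fragments stain weakly for HLA-G and can follow your beads, bringing abundant hormone protein, while flow gates may hide them.

Examine a Hoechst-stained aliquot for large bodies with several nuclei in one cytoplasm. Spread the chilled suspension in a dish and remove these with a micropipette under the microscope, retaining the small, mononucleated cells. Recount before washing and lysing, and save some fragments as a reference for hCGβ. Evidence for this carryover is limited, so measure it in every preparation from your magnet.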